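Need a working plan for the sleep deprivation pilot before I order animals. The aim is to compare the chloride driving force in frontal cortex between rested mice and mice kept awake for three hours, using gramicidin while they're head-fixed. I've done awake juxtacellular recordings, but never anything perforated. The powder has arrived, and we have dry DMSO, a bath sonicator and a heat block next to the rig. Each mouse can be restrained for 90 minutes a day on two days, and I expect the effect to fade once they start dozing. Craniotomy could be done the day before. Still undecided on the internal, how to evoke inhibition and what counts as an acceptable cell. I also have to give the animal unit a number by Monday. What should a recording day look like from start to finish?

I'd record both groups three hours after lights-on, aiming for one cell within an hour of fixation. Request 24 mice: four for learning and ten per group. Assuming one success in three sessions, that gives six or seven cells per group, enough to estimate variance.

Evoke inhibition optogenetically in VGAT-ChR2 mice, which saves positioning a second pipette. With wild types, puff 100 µM GABA. Practise perforation in slices first, implant headplates a week ahead, and check whether habituation counts against your restraint allowance. Make the craniotomy the day before and seal it with silicone.

1. From lights-on, keep one mouse awake with novel objects, or leave a control undisturbed on video. Alternate groups across days.
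2. Pull twelve 4 to 6 MΩ pipettes. Thaw internal containing 135 mM KCl, 10 mM HEPES, 2 mM MgCl2 and a fluorescent dye if you can image (pH 7.3, about 290 mOsm). High chloride makes rupture obvious.
3. Dissolve gramicidin at 4 mg/ml in DMSO. Just before fixation, dilute to 80 µg/ml in prefiltered internal at 37 °C, then vortex for 40 seconds and sonicate for 20.
4. Fix the mouse without anaesthesia. Backfill with gramicidin and approach layer 2/3 at 20 to 30 mbar. Tip-fill with plain internal only if sealing is poor, since it can delay perforation.
5. Seal above 1 GΩ and start a timer. If access is still above 100 MΩ at 10 minutes, change pipette. With this mix, good patches open quickly and slow ones rarely become usable, so waiting only lets the sleep effect fade. The cutoff is approximate, so plot access against time in your learning mice, and extend it only if slow patches prove usable. If most fail, remake the solution first.
6. Once access levels off, measure resting potential, then give 10 ms light pulses at five voltages, 15 seconds apart. Measure early in the response to limit GABA-B contamination. Correct for access offline, and calculate driving force as resting potential minus reversal.
7. Release by 90 minutes and reseal. Allow two days' recovery, then repeat, ideally in the opposite condition.

Accept cells with stable access below 100 MΩ, rest below −55 mV and repeat reversals within 5 mV. Reject any whose reversal jumps towards 0 mV. Monitor the pupil, preferably with EEG, to catch dozing, and log time since deprivation for every cell.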